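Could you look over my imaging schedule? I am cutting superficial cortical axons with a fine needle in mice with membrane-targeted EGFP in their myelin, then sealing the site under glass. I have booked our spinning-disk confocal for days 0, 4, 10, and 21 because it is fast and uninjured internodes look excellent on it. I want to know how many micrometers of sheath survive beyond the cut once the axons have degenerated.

Your dates are fine, but move every session to a two-photon microscope at 920 nm. Sheaths that lose their axons can thin to faint strands between bright pieces. A spinning disk is still confocal and may show those strands as breaks, probably inflating your loss estimate.

Tune detection on already degenerating sheaths, then trace through the strands. Deduct only retracted ends and empty stretches exceeding about 1.5 µm. The size of this error is unmeasured, so image a few injured and uninjured internodes on both instruments in one sitting, looking for a shortfall confined to the injured ones.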